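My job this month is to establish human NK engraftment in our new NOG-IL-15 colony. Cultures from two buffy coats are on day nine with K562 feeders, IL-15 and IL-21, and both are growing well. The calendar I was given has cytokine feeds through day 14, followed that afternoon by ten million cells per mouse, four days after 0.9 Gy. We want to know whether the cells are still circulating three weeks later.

That calendar delivers fully activated cells, which risks IFN-γ release and, depending on the donor, severe weight loss by the second day. A harvest wash leaves them activated. Instead, I will wash on day 14, culture in RPMI with 10% serum and no cytokines, and inject on day 16, shifting irradiation to day 12. The transgene should sustain them from there. This rests on little evidence, so I will try both donors in a few mice, watching plasma IFN-γ, daily weights and humane endpoints. If weight drops, I will allow four cytokine-free days.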